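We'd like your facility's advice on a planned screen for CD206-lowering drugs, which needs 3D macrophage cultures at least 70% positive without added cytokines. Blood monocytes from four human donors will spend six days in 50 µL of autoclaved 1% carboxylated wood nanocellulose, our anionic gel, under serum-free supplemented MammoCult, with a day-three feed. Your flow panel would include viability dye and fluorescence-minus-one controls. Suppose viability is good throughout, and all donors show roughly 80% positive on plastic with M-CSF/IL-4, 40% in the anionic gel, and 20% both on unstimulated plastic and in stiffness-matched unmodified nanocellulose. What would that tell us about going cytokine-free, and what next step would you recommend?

A rise from 20% to 40% in every donor would be a real lead, although well short of your threshold. Good viability argues against dead-cell staining, fluorescence-minus-one controls support the gates, and the cytokine control shows that these monocytes can reach 80%.

What produces the rise? The unmodified gel matches stiffness and three-dimensional culture yet behaves like plastic, so neither is sufficient. Medium supplements, particularly any hydrocortisone, could encourage CD206, but they are shared across conditions and cannot alone explain the difference. That leaves the surface modification, or something accompanying its manufacture, as the likeliest cause.

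Does 40% then mark the limit of anionic nanocellulose? Only if all anionic gels are equivalent, and there is little reason to expect that. You would have tested one chemical group at one charge density. Carboxylated, sulfated and phosphorylated fibrils differ in acidity, calcium binding and protein adsorption. Sulfated surfaces, for instance, can resemble heparan sulfate and may retain factors that the cells secrete themselves. The comparison suggests that surface chemistry matters, while leaving almost all of that chemistry unexplored. Another form could perform better or worse.

Would simply using more of the present gel help? That would change stiffness and pore size along with charge, making the outcome hard to interpret. Longer culture might help, but nothing here shows that expression is still climbing. Adding cytokines would probably work, at the cost of abandoning your requirement before testing the variable your own data implicate.

One risk in comparing materials is that preparations carry different microbial contaminants. Autoclaving does not reliably remove endotoxin, which can shift CD206 and masquerade as a chemical effect, so use batches verified to be low in it.

I would recommend one small comparison of sulfated, phosphorylated and more highly carboxylated nanocellulose against your present gel, matching stiffness as closely as practical and keeping the same donors and controls. If a formulation reaches 70% in all four donors with good viability, take it into the screen. If none approaches that, accept cytokine supplementation or move to a different matrix.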